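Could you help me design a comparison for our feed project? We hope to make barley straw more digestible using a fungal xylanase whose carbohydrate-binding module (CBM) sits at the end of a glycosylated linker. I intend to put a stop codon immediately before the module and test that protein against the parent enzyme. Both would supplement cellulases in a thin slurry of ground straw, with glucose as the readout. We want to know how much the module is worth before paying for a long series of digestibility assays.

A dose ratio depends as much on the control as on the enzyme being judged. Your stop codon leaves the linker attached. On dilute rice straw at low conversion, a fungal xylanase cut this way can require around four times as much protein as its bare catalytic domain to double glucose release, probably because the linker binds straw nonspecifically. The intact enzyme still wins, but its lead is enlarged. Your enzyme may behave similarly on barley. Outcomes are mixed from lab to lab, so begin with a small check.

First, and most importantly, make a second truncation that ends before the linker. Produce both truncations and the parent in the same host.

Next, determine their melting temperatures and set the digestion temperature well under the lowest. A bare domain can melt some 5 °C earlier. If yours melts early, ending it a few residues beyond its last helix might help. Keep that version only if it regains stability.

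Then hold the cellulases constant and add each xylanase at doses from 0 to about 60 nmol per gram of glucan, with replicates. Dose by moles, since the proteins differ in mass. Use the barley straw itself, because isolated xylan and chromogenic substrates do not expose the penalty.

From the 24-hour curves, read off the dose D needed for the same glucose release. Do this at several yields and attach uncertainties, as modest differences between curves can produce large dose ratios.

Finally, divide D(bare) by D(parent) to get the net value of the CBM with its linker. Divide D(domain plus linker) by D(bare) to get the apparent cost of leaving the linker behind. Multiplying these gives what your proposed pair would show. Neither truncation is assured of measuring the CBM alone.

Take either truncation into the digestibility series if they are indistinguishable within error. If they differ, carry both forward and report both.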